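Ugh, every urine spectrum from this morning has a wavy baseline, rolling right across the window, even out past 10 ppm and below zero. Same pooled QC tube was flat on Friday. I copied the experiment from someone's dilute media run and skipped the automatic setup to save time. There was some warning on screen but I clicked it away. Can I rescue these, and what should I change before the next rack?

The receiver gain was almost certainly too high. A setting copied from dilute media would overload on urine, clipping the start of the FID and making the whole baseline roll. That warning was probably a receiver or ADC overflow.

Compare the gain with Friday's and look for flattened tops at the start of a raw FID. Then rerun the QC at lower gain to confirm.

If they're clipped, rerun the samples, keeping them at 4 °C if you can do it within a day and freezing them otherwise. If they're gone, backward linear prediction of the first few points plus baseline correction may rescue mild clipping, but I'd only use those spectra qualitatively. If the FIDs look intact, try Friday's processing parameters, since a large first-order phase error also causes roll and is fully fixable.

For the next rack, start from Friday's urine experiment. Allow five minutes for temperature equilibration, then tune, match, lock, shim and calibrate the pulse. Check the water offset and presaturation power too, as poor suppression can itself overload the receiver. Run automatic gain adjustment (rga on Bruker) on your most concentrated urine and your most dilute, and fix the gain a step below the lower result. Make sure the QC is flat before queuing the rest.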